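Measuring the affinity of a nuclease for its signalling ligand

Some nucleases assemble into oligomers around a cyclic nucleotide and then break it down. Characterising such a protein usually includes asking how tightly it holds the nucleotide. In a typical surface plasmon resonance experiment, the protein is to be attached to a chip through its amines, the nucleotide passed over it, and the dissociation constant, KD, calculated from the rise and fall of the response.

For these proteins, measure KD at progressively lower surface densities by default. Dense random coupling puts molecules close enough to assemble into an active enzyme and cleave the bound ligand. The standard 1:1 model allows for no chemical change, so it interprets product release as dissociation and returns too high a KD.

With Sulfurihydrogenibium CalpL and cyclic tetra-adenylate (cA4) on amine-coupled CM5 chips at 25°C, dense surfaces weaken apparent binding about 50-fold, although one might expect stacking to strengthen it. Whether other oligomerising enzymes behave alike is unsettled, so their single-density values should be regarded as unchecked rather than wrong.

The procedure is as follows.

1. Obtain a non-cleavable analogue and confirm by HPLC that it resists the enzyme. For cA4, use 2′F-cA4, in which fluorine replaces the 2′-hydroxyl required for cleavage.
2. Activate separate surfaces with NHS/EDC. Couple the protein at 1000, 500, 250, 125, 62.5 and 31.25 nM in acetate at pH 5, recording each immobilisation level.
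3. Block with 1 M ethanolamine at pH 8 for 7 min.
4. Collect single-cycle kinetics for both ligands on each surface. Use eight concentrations increasing threefold to 189 nM, a flow of 30 μl/min, 120 s association and 600 s dissociation.
5. Subtract both the reference surface and buffer blanks, then fit a 1:1 model.
6. Plot KD against immobilisation level, and extend the dilutions if the native ligand's KD has not yet flattened.

The sparse surfaces matter most, even though their responses are smallest, because they keep neighbouring molecules apart. With CalpL, they bring cA4 into agreement with the analogue, whose KD is the same at every density. Tethering CalpL by a biotinylated cysteine opposite its binding pocket yields the same tight value.

Take the native ligand's affinity from the flat, low-density part of the plot, and publish it with the analogue's KD.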